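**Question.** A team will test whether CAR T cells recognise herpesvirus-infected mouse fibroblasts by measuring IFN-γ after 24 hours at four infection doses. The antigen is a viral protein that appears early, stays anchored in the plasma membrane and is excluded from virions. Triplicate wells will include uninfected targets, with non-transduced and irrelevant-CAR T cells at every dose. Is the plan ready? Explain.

**Model answer.** The team attributes an entire response to one stimulus, which overestimates it if something absent from the controls also contributes. Polymer on nanotubes is overestimated from burnt-off weight for such a reason, probably because the coated tubes burn too.

In infected cocultures, the candidate is free virus. Particles become more plentiful with dose and can directly activate a CAR against an envelope protein, imitating recognition of cells. To do so, they must display the antigen. This protein is excluded from virions, so they offer the receptor nothing to bind, and the control T cells cover activation unrelated to its specificity.

The plan is ready without virion-only wells. A dose-dependent response confined to the specific CAR can be read as recognition of infected cells.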